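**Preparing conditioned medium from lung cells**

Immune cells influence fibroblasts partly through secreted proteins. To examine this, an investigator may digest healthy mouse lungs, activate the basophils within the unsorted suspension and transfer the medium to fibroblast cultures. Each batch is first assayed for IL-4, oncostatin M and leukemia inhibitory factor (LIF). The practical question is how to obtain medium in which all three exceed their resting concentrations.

The activating antibody matters most. Although lung basophils transcribe Cd200r3, the anti-CD200R3 clone Ba13 at 1 µg/mL tends to leave all three cytokines at resting levels in these suspensions. Use the anti-FcεRIα clone MAR-1 at 1 µg/mL, which requires no priming. Remove the medium after 3 hours, because by 24 hours spontaneous release is greater and LIF no longer exceeds controls. Experience varies between laboratories, so test small batches with each antibody and its isotype before scaling up, accepting IL-4 above isotype as evidence of activation.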